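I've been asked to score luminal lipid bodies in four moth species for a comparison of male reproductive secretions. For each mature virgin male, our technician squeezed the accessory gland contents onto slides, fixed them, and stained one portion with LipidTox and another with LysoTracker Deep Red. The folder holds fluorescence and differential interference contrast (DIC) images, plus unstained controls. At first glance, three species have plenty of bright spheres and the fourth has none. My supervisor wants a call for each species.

A dark sample is informative only if the dye could reach it. With whole glands that is uncertain, since one species' wall may exclude a dye that passes readily into its relatives. These secretions were squeezed out before staining, so there was no wall in the way. I can score the images as they are, with no need to request punctured glands.

1. I'll confirm in DIC that each field contains secretion. Bare glass tells me nothing about the moth, so any such fields get dropped.

2. I'll check that acquisition settings match across species and use the unstained controls to judge background. Bright spheres in the other moths from the same run will show that the dyes worked and that the bodies tolerate being squeezed out and fixed.

3. I'll go through the LipidTox images male by male. A species with distinct bodies clearly stained above background is scored present.

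4. For the fourth species, I'll look through the LysoTracker images in case the failure is peculiar to one dye. LysoTracker is not specific for lipid, so signal there alone would not establish presence.

5. I'll compare its DIC images with those of the positive species, looking for bodies of similar size and appearance. DIC shows me their form but cannot tell me their composition.

6. If both dyes are negative and DIC shows nothing comparable, I'll score the species absent. I would use unknown if those readings conflicted, but so far nothing suggests that they do.

7. I'll send my supervisor the calls with the preparation method and the results for each dye and DIC, describing any other material separately.

Assuming my first impression holds, the table will have three presences and one absence. I'll phrase the absence as "no detectable neutral lipid structures," because these images cannot exclude polar or finely dispersed lipid.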